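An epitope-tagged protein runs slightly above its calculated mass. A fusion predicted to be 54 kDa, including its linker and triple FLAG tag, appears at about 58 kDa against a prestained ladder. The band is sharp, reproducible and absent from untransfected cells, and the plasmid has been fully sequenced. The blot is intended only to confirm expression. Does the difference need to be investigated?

No. An apparent 58 kDa is entirely reasonable for a 54 kDa fusion. Prestained ladders give only approximate sizes, and the acidic triple FLAG tag often slows migration a little. With a sequenced plasmid and a sharp, reproducible band absent from untransfected cells, you have confirmed expression.

Report it as migrating at approximately 58 kDa (predicted 54 kDa), and show the untransfected lane alongside. Note the ladder, gel percentage and running buffer, since changing these can shift the apparent size by a few kDa on your next blot.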